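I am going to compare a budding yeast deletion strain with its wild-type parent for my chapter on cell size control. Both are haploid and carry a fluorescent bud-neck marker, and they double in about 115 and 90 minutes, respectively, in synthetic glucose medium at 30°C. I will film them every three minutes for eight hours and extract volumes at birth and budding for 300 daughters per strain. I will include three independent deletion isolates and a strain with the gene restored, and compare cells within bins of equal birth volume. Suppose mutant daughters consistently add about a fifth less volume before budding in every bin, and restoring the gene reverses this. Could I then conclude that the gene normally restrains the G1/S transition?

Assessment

Small daughters normally add more volume before budding than large ones, so a difference in birth size could mimic a change in control. Comparing within bins of equal birth volume deals with that. A stray mutation is also an unlikely explanation, given three independent isolates and reversal on restoring the gene. With 300 daughters per strain and a consistent shift across bins, I would accept the difference as real and caused by the deletion.

What does less added volume mean, though? It depends on both how fast a cell grows and how long it waits before budding, and restraint of G1/S is a claim about the waiting. These strains double in 115 and 90 minutes. In steady growth, volume doubling keeps pace with number doubling, so the mutant's growth rate per unit volume is about 90/115, or 78%, of the parent's. That is already about a fifth lower.

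To check, I can imagine two daughters born at 30 femtoliters that both bud after exactly 30 minutes. Growing exponentially, the wild type adds about 7.8 femtoliters and the mutant about 5.9, which is 24% less with no change in timing. The same would happen in every bin, and restoring the gene would reverse it simply by restoring growth. Population doubling times need not reflect growth during G1 exactly, so this does not prove that timing is unchanged. Still, I am confident there is a real risk of mistaking slow growth for an early transition.

So no, that result alone would not show that the gene restrains G1/S. Use the same movies to compare time from birth to budding at matched birth volume, alongside each cell's growth rate during that interval. If mutants bud sooner and restoration reverses it, your interpretation gains real support. If they take as long or longer, slower growth accounts for the missing volume.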